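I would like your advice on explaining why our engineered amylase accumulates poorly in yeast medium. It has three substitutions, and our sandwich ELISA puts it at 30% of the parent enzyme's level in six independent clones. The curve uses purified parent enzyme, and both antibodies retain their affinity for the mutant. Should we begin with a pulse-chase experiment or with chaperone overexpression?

First establish that there is less enzyme. Despite unchanged individual affinities, a sandwich can misread a mutant severalfold, perhaps because capture disturbs the detector's site. Only testing will show whether yours does.

Purify both enzymes from your yeast process, quantify them by A280, and run their dilutions together in blank culture medium. Calculate r = apparent / known mutant concentration using the parent curve, then remeasure your clones against the mutant curve. If purification is impractical, compare supernatants by stained-gel densitometry. Start either biological experiment only if the shortfall persists.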